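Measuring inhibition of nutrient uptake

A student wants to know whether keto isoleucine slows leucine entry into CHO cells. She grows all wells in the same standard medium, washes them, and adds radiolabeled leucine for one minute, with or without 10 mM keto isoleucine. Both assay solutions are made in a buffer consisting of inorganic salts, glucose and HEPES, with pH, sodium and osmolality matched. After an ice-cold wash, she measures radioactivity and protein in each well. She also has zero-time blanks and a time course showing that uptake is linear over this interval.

Before comparing the wells, consider whether the additive could have changed anything else supplied to the cells. In complete culture medium, millimolar keto isoleucine can deplete riboflavin before use, although thiamine stays essentially unchanged. Growth or consumption experiments in such media require a riboflavin measurement for each finished medium, since chemical loss can pass for a cellular response.

Here the keto acid is present only in a buffer that contains no riboflavin. All the cells had the same vitamin supply until washing, and neither group receives any during the assay. There is no difference in riboflavin supply to measure or repair, so the standard analysis applies.

Subtract the zero-time blank from each well's radioactivity, and divide by the specific activity of the leucine to obtain the amount taken up. Divide again by protein mass and incubation time. Calculate percent inhibition as 100 × (1 − treated rate/control rate), and estimate its uncertainty from independent repeats. A reproducibly lower rate can be reported as inhibition of initial leucine uptake by keto isoleucine under these conditions.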